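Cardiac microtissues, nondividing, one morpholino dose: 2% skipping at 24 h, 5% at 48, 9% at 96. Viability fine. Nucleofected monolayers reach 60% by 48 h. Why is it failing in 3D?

It probably isn't failing. Skipping is still rising at 96 hours in healthy tissue, which looks like slow delivery, and in nondividing 3D tissue it can keep building for weeks after one dose. Nucleofection puts morpholino straight into cells, whereas in a microtissue it has to diffuse in, be endocytosed and escape, so the two time courses aren't comparable.

The likeliest limit is uptake and endosomal escape, which are poor for bare morpholinos in cardiomyocytes. Next is penetration, with responding outer cells diluted by an untouched core. Slow turnover of the existing transcript could add to the lag, although 60% at 48 hours in monolayers argues against that being the main cause.

I'd extend to days 7, 14, 21 and 28, with age-matched controls, comparing your single dose with about 10 µM replenished weekly or at each feed. Morpholinos are stable and nondividing cells won't dilute them, so skipping should keep building. The timing in cardiac tissue is uncertain, so sample further if the last point is highest and you need the peak. Add time and doses before trying 20 µM, since higher concentrations risk toxicity. Include an arm with Endo-Porter at about 2 to 6 µM, and watch beating as well as viability.

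To separate the causes, give a monolayer the same dose without nucleofection. Similarly low skipping points to uptake, while much higher skipping points to penetration, which sections of tissue given fluorescent morpholino can confirm.

If it levels off too low, a peptide-conjugated morpholino is the strongest option for established tissues. Alternatively, nucleofect the cells just before aggregation, provided early skipping won't disturb tissue formation.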